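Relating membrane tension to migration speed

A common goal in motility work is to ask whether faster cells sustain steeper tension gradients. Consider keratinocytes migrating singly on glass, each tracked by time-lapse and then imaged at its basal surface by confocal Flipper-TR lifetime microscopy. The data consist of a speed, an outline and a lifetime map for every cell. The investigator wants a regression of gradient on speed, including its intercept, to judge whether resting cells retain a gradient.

Basal lifetime maps on glass contain two superimposed signals. One is an elevated rim, 1–2 µm wide, that persists when actin is arrested. It is attributed to unattached membrane, which reads roughly 0.25 ns above attached membrane. The other, driven by protrusion, is a near-linear decrease of about 0.2 ns across 10 µm or more.

An edge-minus-centre score adds these together. It raises the intercept, making resting cells appear to keep a gradient, and any change in the rim with speed also distorts the trend.

The regression therefore needs a slope measured beyond the rim. Average lifetimes in 0.5 µm bands of edge distance d, treating protruding and retracting sectors separately. Remove the width over which the pooled rear profile is still falling, initially 2–3 µm. Fit τ(d) = a − G·d to each remaining front profile out to 10–12 µm, holding the window constant, and regress G on speed.

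Because these bounds are untested conventions, repeat the regression with a cutoff 1 µm deeper, and verify that rear slopes stay near zero.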